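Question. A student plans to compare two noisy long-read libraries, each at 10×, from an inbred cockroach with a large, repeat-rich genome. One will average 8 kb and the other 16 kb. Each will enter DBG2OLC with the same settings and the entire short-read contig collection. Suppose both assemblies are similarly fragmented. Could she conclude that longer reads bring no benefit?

Model answer. Both arms recognise overlaps through one unscreened collection of identifiers. Identifiers that aren't unique create spurious matches, and a limitation common to both arms can conceal a difference between them.

The identifiers are contigs, of which the unusually deep ones are probably collapsed repeats that connect unrelated reads. Both assemblies may be held back by these, so she risks dismissing a useful library. Whether that is happening needs testing.

She should plot contig depth against length, then remove contigs shorter than about 300 bp or lying outside the single-copy band, taking half to 1.5 times its central depth as a first guess. Although most contigs and roughly 40% of their bases may disappear, an assembly can become both longer and more contiguous. She should rerun both libraries on that one filtered set with `LD 0`, and compare N50 and total length across all four assemblies.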